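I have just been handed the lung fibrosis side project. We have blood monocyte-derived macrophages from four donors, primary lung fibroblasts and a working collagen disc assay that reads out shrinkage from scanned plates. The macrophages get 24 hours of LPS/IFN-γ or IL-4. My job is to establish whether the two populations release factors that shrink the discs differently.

Most people would wash the macrophages and condition clean medium for another day. That tempts me, since leftover stimuli could act directly on fibroblasts. But I would also be pouring off the early M1 cytokines, and might create a false negative.

I know of little evidence outside THP-1 cells and skin fibroblasts, so I will check each donor's medium before the wash and a day afterwards. My panel needs TNF-α, IL-1β, IL-18, IL-8, IL-12, MCP-1, TGF-β, IFN-γ and IL-4, plus IL-6 because these are primary cells.

Should the differences survive washing, the simple route may be enough. Should they fade, I will mimic each population's average pre-wash secretions with recombinant proteins, minus the stimuli.

How will I know the mimic is adequate? With the stimuli returned, after a day's cell-free incubation, it ought to shrink discs like the genuine pre-wash medium. I will run that pair beside mimic only, stimuli only and plain medium, matching serum and scanning through 72 hours. If the pair disagrees, I must recheck doses and missing factors before comparing the mimics alone.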